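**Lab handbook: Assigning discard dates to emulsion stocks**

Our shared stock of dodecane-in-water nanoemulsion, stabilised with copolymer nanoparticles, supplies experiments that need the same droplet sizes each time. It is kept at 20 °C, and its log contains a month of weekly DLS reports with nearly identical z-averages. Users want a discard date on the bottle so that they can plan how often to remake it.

1. Leave the date open for now, because a steady z-average can conceal weeks of coarsening.
2. Compare the logged polydispersities, since a clear increase indicates broadening.
3. Follow new stock weekly from preparation by analytical centrifugation. It sorts droplets by size, whereas DLS measures them all together.
4. Superimpose the volume-weighted distributions and compare means, coarse tails, extra populations and especially standard deviations, because width may change first.
5. Set the discard date at the last age tested before changes exceed replicate scatter, since only that period is supported.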